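Methods that copy or reconstruct DNA recover some sequences poorly, and running them again leaves the same gaps. In plant transposon mapping, one end of an insertion may give abundant reads and the other none, probably because flanking sequence alters amplification and alignment. Deep sequencing does not guarantee both.

Similarly, bacterial genomes of extreme GC content can lose entire gene clusters when assembly starts from short reads, possibly because of biased libraries or collapsed repeats. Establishing absence takes an independent long-read assembly and a look at the raw reads.

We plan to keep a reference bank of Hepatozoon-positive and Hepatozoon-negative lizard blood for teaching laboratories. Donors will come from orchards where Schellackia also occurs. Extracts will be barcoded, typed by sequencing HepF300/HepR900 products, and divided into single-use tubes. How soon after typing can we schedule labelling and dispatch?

Here typing is the uneven step, and Hepatozoon could be the missing end or cluster. Immediate dispatch could send out infected blood as a negative standard. Although designed for Hepatozoon, these primers preferentially amplify eimeriorinids such as Schellackia in mixed infections, so even a flawless trace cannot certify a negative. Allow time for a second assay.

1. Label every eimeriorinid read "Hepatozoon undetermined" and hold the extract.
2. Retest with hemogregarine-specific HEMO primers or melt-curve qPCR before dividing it.
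3. Bank any verified positive as positive, whatever the first trace showed.
4. Dispatch an extract as "Hepatozoon not detected" only after a negative independent molecular test.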